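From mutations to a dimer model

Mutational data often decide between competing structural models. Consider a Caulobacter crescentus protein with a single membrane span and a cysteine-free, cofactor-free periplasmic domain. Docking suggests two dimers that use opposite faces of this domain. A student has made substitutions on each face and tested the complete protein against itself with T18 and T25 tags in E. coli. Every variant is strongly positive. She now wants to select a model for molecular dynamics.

The natural first move is to treat the tolerated positions as lying outside the interface and dock again. That could discard the correct model. Membrane-bound fusions can report strong association even when the interface is damaged. High local concentration and bridging by host proteins are plausible, though unproven, explanations.

Better restraints come from repeating the measurement with the domain deliberately placed in the cytoplasm. Remove the tail and membrane span, supply no export signal, and retain everything from the span's periplasmic edge onward, since nearby helices may form the contact. Tag the N-terminus with T18 or T25, placing each substitution in both partners. Once wild type clearly exceeds empty vectors, compare the variants with it on X-gal. A variant that loses signal but remains abundant on an immunoblot is a candidate interface mutant, whatever its full-length result. Favor the model that buries such positions.

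This strategy has had little testing across proteins, so verify representative assignments by crosslinking intact protein in cells. Crosslinking is also the fallback when the wild-type domain is silent or the membrane span drives association.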